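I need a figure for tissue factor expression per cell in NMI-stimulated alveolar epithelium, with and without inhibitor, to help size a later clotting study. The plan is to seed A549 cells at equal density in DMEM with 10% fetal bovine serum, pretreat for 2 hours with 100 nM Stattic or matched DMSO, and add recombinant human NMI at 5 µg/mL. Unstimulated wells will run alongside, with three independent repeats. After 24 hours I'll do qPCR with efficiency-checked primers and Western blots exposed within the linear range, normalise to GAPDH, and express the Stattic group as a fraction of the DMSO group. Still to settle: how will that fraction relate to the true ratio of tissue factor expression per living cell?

The fraction should be a good estimate of the true ratio per living cell, within ordinary experimental scatter. A value of 0.6, for example, would mean that Stattic-treated cells contain about 60% as much tissue factor mRNA or protein as the DMSO controls.

Dividing by GAPDH corrects for differences in cell number and loading, the primer checks and linear exposures keep the signals quantitative, and the matched DMSO accounts for the solvent.

Could Stattic toxicity distort the figure? It would have to injure enough cells to disturb GAPDH or fill the harvest with dying material. That generally takes micromolar concentrations, and 100 nM is roughly tens of times lower, in medium containing 10% serum. Appreciable damage to A549 cells over about a day is therefore unlikely. Even a modest slowing of growth would reduce total tissue factor and total GAPDH together, leaving their ratio essentially unchanged.

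I'll calculate the fraction within each repeat, using efficiency-corrected values for qPCR and band ratios for the blots, and report the geometric mean and spread of the three. The mRNA and protein figures will stay separate, since they need not match at 24 hours. The unstimulated wells will show how much of the expression is due to NMI. For sizing the clotting study, I'll use the protein fraction as measured, since protein is closer to what that assay depends on.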